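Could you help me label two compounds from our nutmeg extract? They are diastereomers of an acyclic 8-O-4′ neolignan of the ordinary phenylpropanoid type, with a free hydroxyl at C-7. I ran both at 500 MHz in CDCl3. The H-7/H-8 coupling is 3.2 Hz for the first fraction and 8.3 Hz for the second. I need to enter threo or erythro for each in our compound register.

The usual rule assigns 7–9 Hz to threo and 3–4 Hz to erythro, but it fails for acyclic 8-O-4′ stilbene dimers in DMSO-d6, where both give about 6 Hz. Those require a comparison of carbon shifts and a check in acetone-d6.

Yours are ordinary neolignans in chloroform, the conditions for which the rule was developed, and each coupling falls within its expected range. Go ahead and register the first fraction as erythro and the second as threo. Include the solvent and couplings, and describe the configurations as relative.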